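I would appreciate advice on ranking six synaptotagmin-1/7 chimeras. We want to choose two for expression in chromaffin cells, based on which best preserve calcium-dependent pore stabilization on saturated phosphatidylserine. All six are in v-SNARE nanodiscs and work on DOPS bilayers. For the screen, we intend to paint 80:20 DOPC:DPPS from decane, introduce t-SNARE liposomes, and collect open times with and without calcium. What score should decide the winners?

Use the ratio of mean open time with calcium to that without, but change the membrane preparation first. DPPS dissolves poorly in decane, so painted bilayers may lack the very barrier you are selecting against. DOPS cannot stand in, since its chains do not pack that way.

Make a 30 mM aqueous lipid suspension and blend 5 µL with 1 µL of t-SNARE liposomes. Spot this on the aperture and desiccate the horizontal cup under vacuum for an hour. Mount it immediately, add trans buffer, and push on the top to clear the plug. Add cis buffer, reseal using a brush wetted with decane alone, and exchange the cis solution. Check capacitance and baseline noise before introducing nanodiscs. Prepare DOPS references identically.

Support for DPPS incorporation is sparse and functional, so run the parent proteins first. At 0.5 mM free calcium, synaptotagmin-1 should respond on DOPS only, whereas synaptotagmin-7 should still give about tenfold longer openings on DPPS. Once that holds, rank the chimeras across independent membranes.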